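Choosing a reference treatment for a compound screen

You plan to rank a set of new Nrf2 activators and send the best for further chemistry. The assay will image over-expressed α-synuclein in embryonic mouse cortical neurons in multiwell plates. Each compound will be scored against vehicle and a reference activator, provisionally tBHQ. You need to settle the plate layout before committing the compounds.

Likely problem: The reference wells will show no detectable drop, and useful compounds may look inactive too.

Cause: These neurons keep Nrf2 epigenetically repressed. Trichostatin A (TSA) releases it, but 10 µM tBHQ still fails to lower α-synuclein. That concentration is toxic to neurons, although whether stress or insufficient activation explains the failure is unresolved.

Fix: Pretreat with 1 µM TSA for 8 hours, and make 250 nM CDDO-TFEA for 24 hours your reference. This pairing lowers the protein through Nrf2. Run every candidate beside it after the same pretreatment, with single-drug and Nrf2-knockout controls.

Checks: The effect is known for short treatments in trophically deprived medium, so pilot it in yours. Exclude astrocytes, which induce Nrf2 targets even when neurons do not. Look for increased Nrf2 mRNA after 16 hours of TSA, then read Hmox1, Nqo1, Jun and survival along with α-synuclein. Use Jun to flag toxicity only, as it isn't a proven guide to protein lowering.

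Decision: Advance the compounds that reduce α-synuclein without damaging the neurons.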